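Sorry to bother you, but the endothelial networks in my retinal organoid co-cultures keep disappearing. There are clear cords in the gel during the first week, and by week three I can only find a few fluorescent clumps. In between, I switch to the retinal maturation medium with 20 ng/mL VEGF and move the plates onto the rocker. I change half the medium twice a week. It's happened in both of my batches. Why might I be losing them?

My best bet is the medium switch. Retinal maturation medium offers endothelial cells little support, and VEGF fades between twice-weekly half changes. Try 50 ng/mL VEGF plus 10 to 20 ng/mL FGF2, added fresh for the full well volume every two days. Blending in a quarter to a half endothelial medium can also help, but check photoreceptor markers, since these changes can affect differentiation.

Next, the rocker may be wearing away the gel and taking the cords with it. If the drops are ragged or breaking, use about 80% matrix and rock more slowly, or stay static.

Endothelial cords also tend to regress after a week or two without support cells. Adding one pericyte or fibroblast per five endothelial cells usually prolongs them.

To separate these, split your next batch at day seven into current or enriched medium, each static or rocked, and photograph the same drops every two days. Rescue by enriched medium points to feeding, and loss only on the rocker points to mechanical damage. If cords retract in intact gel in all four groups, add support cells, and try fibrin with aprotinin if that fails.

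Before discarding your current cultures, stain a few for CD31, in case the label has faded and some vessels remain. Check the organoid surface and sections too. Around cerebral organoids, endothelial cells move onto the tissue as the gel gradually degrades, and yours may have done the same. If you mainly need vessels around mature organoids, you can also add the endothelial cells just a week or so before your endpoint.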